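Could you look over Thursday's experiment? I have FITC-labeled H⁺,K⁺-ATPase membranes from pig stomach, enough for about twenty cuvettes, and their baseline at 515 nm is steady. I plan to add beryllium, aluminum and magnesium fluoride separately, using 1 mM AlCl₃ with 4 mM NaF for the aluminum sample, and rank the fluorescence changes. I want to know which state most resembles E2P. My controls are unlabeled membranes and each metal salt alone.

Replace the aluminum cuvette with a true E2P reference. That aluminum mixture can quench FITC strongly and apparently nonspecifically, burying conformational signals of under a tenth of baseline. Both your controls would look clean, because one lacks the dye and the other lacks the complex.

1. Stir about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C. Excite at 495 nm.
2. Make E2P with 5 mM MgCl₂ and 5 mM phosphate. Expect a rise.
3. Give a fresh sample 1 mM BeSO₄ and 4 mM NaF. Expect a similar rise within seconds.
4. Give another 5 mM MgCl₂ and 10 mM NaF. Expect a slow fall, and record for about ten minutes.
5. Correct for dilution and drift, then calculate 100 × (plateau − baseline)/baseline.

The analog that matches the reference in sign and size is the most E2P-like around the dye, although this says nothing about the luminal gate. Examine the aluminum state structurally or through radiolabeled antagonist binding.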